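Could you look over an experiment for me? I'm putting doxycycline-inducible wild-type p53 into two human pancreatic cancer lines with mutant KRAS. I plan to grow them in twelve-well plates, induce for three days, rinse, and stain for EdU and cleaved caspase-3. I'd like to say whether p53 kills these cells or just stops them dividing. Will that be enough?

Add Matrigel cultures before you interpret a negative death stain. In Kras-driven mouse lung tumor lines, restored p53 slows growth in either format, yet apoptosis can appear at 72 hours only in the gel. Labs get differing results, and the pattern isn't established for human or pancreatic cells, so treat it as something to check.

Embed each line in 3:2 Matrigel and DMEM/F12, alongside your plates. Give both formats doxycycline or vehicle, and treat parental cells too, resolving any drug toxicity first.

At 24, 48 and 72 hours, score caspase-positive cells in gels, rinsed monolayers, and monolayers pooled with all floating cells, including those from medium changes. Compare each with its own vehicle. The gel might allow extra death or merely hold dying cells in place, and pooling tests whether cell loss explains a gap.

If nothing rises, verify p21 induction and try the stain on known apoptotic cells. If rinsed plates match the gels' rise, keep your original plan. If they match only with floaters, always collect those. If a gap persists, keep both formats.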